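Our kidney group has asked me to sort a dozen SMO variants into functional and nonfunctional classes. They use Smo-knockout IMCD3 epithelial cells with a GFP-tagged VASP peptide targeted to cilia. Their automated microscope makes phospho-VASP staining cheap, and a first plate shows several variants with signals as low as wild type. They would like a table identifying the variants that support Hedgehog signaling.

A low ciliary phospho-VASP signal can come from SMO that cannot activate transcription. In fibroblasts, W622A/R632A/R633A (WRR) behaves this way, so sorting by images alone would pass an inactive variant as functional. My table needs separate columns for reporter suppression and Gli1 induction.

I cannot assume that the fibroblast pattern transfers to kidney cells, particularly as reports from different labs are mixed. I will first check that wild-type SMO moves both readouts here. If it cannot induce Gli1, transcription must be scored in a responsive line.

1. Every batch will include knockout, wild type, WRR and A635S. A635S is my reference for impaired suppression, since it is built to turn the pseudosubstrate into something PKA can phosphorylate. It need not equal the knockout.
2. I will match SMO abundance in cilia, because a surplus could disguise partial loss of function.
3. Cells will spend 24 hours in 100 nM SAG. One set goes to Gli1 qPCR, and the other receives 100 nM forskolin for 15 minutes. I will retune that dose for an intermediate response in IMCD3 and require H89 to block it.
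4. The pipeline will find cilia by GFP in summed stacks, dilate by approximately ten pixels, and remove the ring's mean from each channel's ciliary mean. I will compare corrected phospho-VASP/GFP using the means of independent cultures.
5. Suppressing variants will be retested after 16 hours in 100 ng/mL pertussis toxin to assess Gαi/o dependence, with blocked SSTR3 suppression as proof of activity.

Only variants that induce Gli1 will be listed as supporting transcription. Those with low phospho-VASP and no induction get their own category, with no claim about PKA binding or PKA outside cilia.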